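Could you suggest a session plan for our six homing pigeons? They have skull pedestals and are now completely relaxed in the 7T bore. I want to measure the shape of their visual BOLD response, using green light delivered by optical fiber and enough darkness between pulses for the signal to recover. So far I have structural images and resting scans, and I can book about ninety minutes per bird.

Most people would begin by showing the lights alone, avoiding rewards to keep the data clean. But relaxed pigeons nap in the dark, which should dilute the average, and you may have too few alert trials to salvage. I would give them a drink with every pulse.

**The evening before.** Take away water under an approved protocol, restoring it when scanning ends.

**At setup.** Lock the pedestal, leaving the lower jaw mobile. Position a small well at the beak tip, with one pump supplying it and another clearing it, and watch the bird drink. The clamped skull will hardly move. Mount a piezoelectric sensor beneath the jaw and subtract a neighboring reference sensor to cancel scanner pickup.

**During scanning.** Run five sets of 30 trials, each comprising 2 s of light and 28 s of darkness. During the light, make about 0.2 ml available for 1 s, whatever the bird does. Should drinking stop or responses dwindle, check whether it is asleep or sated.

Skull air spaces call for single-shot fast spin-echo, with TR 2 s and effective TE about 42 ms. Saturate the eyes and mask them before realignment.

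**Afterward.** Spend the first run solely on finding the responsive entopallium. From the remaining four, extract and detrend its signal, express each trial as percent change from its 2 s prestimulus baseline, and average. Fit the light boxcar convolved with A[g(t; α1, β1) − c·g(t; α2, β2)], where g is the gamma density with shape α and rate β. Start (α1, β1, α2, β2, c) at (7.7, 1.74, 11.5, 0.74, 0.25), and constrain the undershoot from pilot scans.

Look for a peak of roughly 1% at about 5 s, some 5 s wide at half height. Evidence for these figures and for the benefit of water is limited, so check your first bird carefully. Regression cannot untangle coincident light and water, so a strictly visual claim needs light-only and water-only probes with an eye camera.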